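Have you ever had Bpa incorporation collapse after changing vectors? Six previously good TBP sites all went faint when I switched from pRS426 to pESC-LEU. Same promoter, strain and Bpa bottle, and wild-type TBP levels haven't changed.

Six sites failing together points to the shared suppression system. The likeliest cause is pESC-LEU's leucine tRNA gene, 463 nucleotides upstream of the LEU2 start codon, which can greatly reduce Bpa incorporation by an unclear mechanism. Delete its HpaI to SfoI segment and religate, or use inverse PCR if either enzyme cuts elsewhere. Compare one TBP site on stock and repaired backbones before redoing all six.

Before cloning, check whether your synthetase/tRNA plasmid is also marked with LEU2. If so, pESC-LEU removes the selection for it, which would hit every amber mutant and spare wild-type TBP. Changing either marker fixes that.

If neither explains it, the switch to LEU2 and leucine-free medium may have altered Bpa uptake, or suppressor copy number may have dropped. Test several fresh transformants under double selection with 1 and 2 mM Bpa, using only the required supplements.

To check your inserts, add empty pESC-LEU to a working pRS426 strain and grow it without leucine. If that goes faint too, your TBP inserts aren't at fault. Going back to pRS426 is the quickest fallback.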